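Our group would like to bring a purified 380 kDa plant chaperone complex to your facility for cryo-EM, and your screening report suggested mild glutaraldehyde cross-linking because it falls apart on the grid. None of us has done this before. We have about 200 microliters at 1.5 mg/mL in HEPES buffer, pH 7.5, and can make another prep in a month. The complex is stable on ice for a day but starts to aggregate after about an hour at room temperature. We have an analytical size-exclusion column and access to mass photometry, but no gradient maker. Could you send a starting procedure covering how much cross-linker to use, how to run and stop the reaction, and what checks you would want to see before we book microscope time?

Start with a small titration on ice, aiming for the lowest dose that holds the complex together. Make sure the buffer contains no Tris, glycine or ammonium salts, and add any required nucleotide beforehand.

Dilute 40 microliters to 0.5 mg/mL to discourage links between particles, and split it five ways. In a fume hood, add freshly diluted EM-grade glutaraldehyde to 0, 0.01, 0.025, 0.05 and 0.1%. After 30 minutes on ice, quench with Tris, pH 7.5, at 50 mM final for 10 minutes.

Compare the samples by SDS-PAGE and mass photometry. You want subunit bands shifted into a high-mass species and a main peak near or slightly above 380 kDa that survives dilution, with little at 760 kDa. If cross-linking is incomplete, extend to an hour or two on ice. If dimers appear, halve the protein concentration.

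Treat about 100 microliters of stock identically, keeping the rest in reserve. Quench, spin and run cold size exclusion immediately, then concentrate the peak to about 1 mg/mL, or less for carbon-coated grids. Plan to freeze grids that day, ideally that of the prep itself.

Before booking, please send the gel, size-exclusion trace and mass histograms with untreated controls, plus negative-stain images if possible. If glutaraldehyde causes aggregation throughout, try 0.5 to 2 mM BS3, or GraFix with a hand-layered gradient.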